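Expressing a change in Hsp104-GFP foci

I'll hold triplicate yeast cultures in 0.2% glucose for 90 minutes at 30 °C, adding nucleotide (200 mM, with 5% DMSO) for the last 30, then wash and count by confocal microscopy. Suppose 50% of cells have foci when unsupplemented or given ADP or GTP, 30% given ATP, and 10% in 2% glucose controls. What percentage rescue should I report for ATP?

Rescue is the share of the starvation-induced increase that the treatment removes, so the fed cells set the baseline. Lowering glucose raises the proportion of cells with foci from 10% to 50%, an increase of 40 percentage points. ATP brings it to 30%, removing 20 of those points.

At 200 mM, a nucleotide adds a substantial osmotic and ionic load, which might by itself affect foci. However, ADP and GTP are given at the same concentration with the same DMSO, and GTP closely matches ATP in charge and magnesium binding. Both leave the count at 50%, so those shared effects don't explain the fall with ATP, and 50% is the right starting value.

The calculation is (50 − 30)/(50 − 10) × 100. Do it for each replicate so that you can give the spread, and show the raw percentages alongside. Report a 50% rescue of the Hsp104-GFP foci phenotype by ATP.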